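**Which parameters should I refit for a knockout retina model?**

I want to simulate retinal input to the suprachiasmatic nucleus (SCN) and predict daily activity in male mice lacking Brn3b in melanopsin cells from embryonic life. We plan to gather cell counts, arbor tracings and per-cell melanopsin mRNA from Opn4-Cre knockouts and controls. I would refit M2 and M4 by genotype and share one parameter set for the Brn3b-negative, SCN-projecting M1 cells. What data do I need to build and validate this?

Your most important change is to fit M1 separately for each genotype. SCN-projecting M1 cells have smaller somas and arbors in this knockout. M1 shifts the same way as M2 and M4, toward smaller cells with more melanopsin mRNA. Shared parameters would force your model to assign any M1 contribution to something else.

1. Label the SCN-projecting cells in both genotypes. One option is to inject 150 nl of a retrograde, Cre-dependent AAV reporter bilaterally into the SCN, at about 8 × 10^12 GC/mL.

2. Count them and trace their somas and arbors at matched retinal positions, so location cannot pass for a genotype effect. Expect overall numbers of melanopsin-labeled cells to stay the same.

3. Run in situ hybridization for melanopsin and Brn3b on control and knockout tissue in a single batch. The negative label comes from surviving Brn3b-driven ablation, so add retinas containing those survivors if you have them. SCN-projecting M1 cells seem to carry a little Brn3b mRNA, especially ventrally, but the evidence is thin.

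4. Confirm deletion, since unexcised cells inflate the knockout background, then compare Brn3b signals per cell. If most control cells exceed background, represent them as one low-expressing population, and test direct dependence with a deletion restricted to them. If only some do, allow for a mixture. If none do, mark expression as undetected and consider earlier expression or influence from other subtypes. Keep genotype-specific M1 parameters in every case.

5. Collect behavior for validation. You can record wheel running for three weeks under a 12:12 cycle at 100 lux, scoring amplitude, light-phase activity and onsets over the final eight days. Both genotypes entrain, so predicting entrainment alone is a weak test.

Refit all three subtypes, and accept the model only if its knockout males remain entrained with lower amplitude, more activity in the light, and earlier, more variable onsets.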